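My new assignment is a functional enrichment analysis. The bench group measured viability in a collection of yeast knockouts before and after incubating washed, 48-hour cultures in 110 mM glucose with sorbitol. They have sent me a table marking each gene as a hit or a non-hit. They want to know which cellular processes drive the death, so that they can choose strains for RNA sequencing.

Enrichment will inherit whatever errors are in those labels, and the glucose concentration makes me doubt the non-hits. About a tenth as much sugar kills just as well. The surplus can erase around three logs of protection for some knockouts while leaving others protected. Whole processes could therefore be missing from my input, and no statistical adjustment will restore them.

I need new counts before choosing sequencing strains. I'll ask for a parental dose curve spanning 0 to 110 mM, with 2 mM steps up to 10 and a point at 20, keeping their other conditions unchanged. That also checks whether a pattern known from one auxotrophic background applies here. They should rescreen, including non-hits, at the smallest dose giving maximal but still countable killing, with 110 mM in parallel and residual glucose confirmed. A shorter high-dose incubation is not a proven substitute.

For each dose, I'll subtract the parent's log10(final/initial count) from each knockout's, then estimate the between-dose difference and its confidence interval. Low-dose hits will feed the main enrichment. For sequencing, I'll distinguish dose-dependent protectors from those that work at both concentrations.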